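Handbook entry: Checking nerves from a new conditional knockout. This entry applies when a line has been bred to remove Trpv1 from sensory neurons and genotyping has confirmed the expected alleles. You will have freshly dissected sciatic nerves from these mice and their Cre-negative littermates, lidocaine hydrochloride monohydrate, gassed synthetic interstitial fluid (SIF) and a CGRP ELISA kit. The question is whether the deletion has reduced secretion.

1. Prepare 10 mM lidocaine (2.89 mg/mL in SIF, pH 7.4), because losing TRPV1 or TRPA1 removes over 90% of release at this concentration.
2. Do not raise it to 30 mM for more signal. Wild-type release falls, and channel-independent release, partly from internal calcium stores, erases the genotype difference.
3. Wash for 30 minutes at 32°C, then collect five-minute fractions in SIF, SIF, lidocaine and SIF. Stimulate only once, since responses can desensitise.
4. Subtract fraction two from fraction three to remove basal release, and compare genotypes by Mann–Whitney test.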